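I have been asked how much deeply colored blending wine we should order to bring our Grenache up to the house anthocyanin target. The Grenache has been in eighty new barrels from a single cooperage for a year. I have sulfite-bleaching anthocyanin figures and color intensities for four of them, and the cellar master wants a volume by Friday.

My order depends on the Grenache mean, and four barrels could leave that uncertain by about 60%. Anthocyanins obtained by subtracting sulfite-resistant color can have a barrel-to-barrel coefficient of variation (CV) of 30–50% while color intensity varies a tenth as much. Solving n = (t × CV/15)², with t at 95% confidence and n − 1 degrees of freedom, means sampling dozens for ±15%.

First I will split samples from several barrels between our assay and HPLC or the pH-differential assay. Those may give 3–10%, an unexplained and thinly supported advantage. My measured CV will set the sampling, and then I will calculate the order.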